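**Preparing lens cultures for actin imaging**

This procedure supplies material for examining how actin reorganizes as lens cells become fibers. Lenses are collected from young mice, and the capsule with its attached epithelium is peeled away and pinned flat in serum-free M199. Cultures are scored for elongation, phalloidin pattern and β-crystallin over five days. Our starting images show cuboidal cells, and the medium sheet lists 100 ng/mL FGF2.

1. Identify the preparation. Intact mouse lenses cultured for a day need only about 1 ng/mL FGF2, and 5–25 ng/mL already compresses their fiber tips and further suppresses protrusions. These cultures are epithelial explants being induced to differentiate, so that concern does not apply.
2. Add the listed 100 ng/mL, because fiber differentiation requires strong FGF stimulation.
3. Keep companion explants without FGF2 to provide an undifferentiated comparison.
4. Score elongation, actin and β-crystallin as planned, since together they relate cytoskeletal changes to differentiation.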